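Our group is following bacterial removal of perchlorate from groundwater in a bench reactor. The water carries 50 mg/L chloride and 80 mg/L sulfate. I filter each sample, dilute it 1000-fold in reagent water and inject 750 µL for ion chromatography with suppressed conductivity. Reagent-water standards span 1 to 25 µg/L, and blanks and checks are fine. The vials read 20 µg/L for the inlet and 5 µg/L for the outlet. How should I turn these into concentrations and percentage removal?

A hasty correction for salt interference would inflate both concentrations and could skew the removal figure. Your ordinary calibration is appropriate.

Low readings arise when a large volume of water containing tens of milligrams per litre of common anions reaches the column. Perchlorate then sits on their tail, and near 1 µg/L a third or more can go uncounted. The extent differs from lab to lab, so check with a low spike if you ever inject this groundwater neat.

Your thousandfold dilution leaves only about 0.05 mg/L chloride and 0.08 mg/L sulfate in the vial. The chloride released by perchlorate reduction adds very little. What you inject is therefore practically the same as your standards, and both readings lie within the calibrated range. You need no cleanup or recovery factor.

Multiply by 1000 to obtain 20 mg/L at the inlet and 5 mg/L at the outlet. Removal is 100 × (20 − 5) ÷ 20, or 75%. Report that with your usual replicate uncertainty.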